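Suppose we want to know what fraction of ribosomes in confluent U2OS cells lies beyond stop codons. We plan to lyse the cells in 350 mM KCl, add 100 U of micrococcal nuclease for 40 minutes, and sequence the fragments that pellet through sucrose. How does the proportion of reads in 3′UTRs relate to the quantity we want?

A read records RNA that survived digestion and was recovered, whether or not it was being translated. With U such reads in 3′UTRs and R elsewhere on mRNAs, the share is U/(U + R). Under mild digestion, this is higher at 350 mM salt than at 100 mM, reaching about a fifth, and heavier digestion lowers it. The ratio therefore depends on preparation and cannot alone measure occupancy. Laboratories differ on this effect, so test both variables in duplicate. Then treat salt as a digestion setting and fix it across samples.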